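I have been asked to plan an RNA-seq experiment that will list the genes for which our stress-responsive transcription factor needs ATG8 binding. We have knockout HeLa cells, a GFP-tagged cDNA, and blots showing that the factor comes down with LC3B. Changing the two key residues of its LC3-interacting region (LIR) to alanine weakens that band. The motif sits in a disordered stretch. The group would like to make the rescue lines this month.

The gene list will mean something only if the mutant has lost ATG8 binding, and so far I know about one paralog out of six. A double-alanine mutant can lose LC3B, keep most of the others and work normally. I could get an almost empty list for a factor that depends on ATG8s. So I need a second mutant and the full panel before sequencing.

1. Alongside the alanine mutant, I will delete the core and its C-terminal flank, starting with −1 through +8, where the aromatic residue is 0. Conservation and a model of the bound peptide will guide the ends, sparing folded domains and localization signals.

2. I will replace our GFP tag with FLAG, then co-express wild type and each mutant separately with GFP alone and GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2.

3. I must extract nuclei well, since binding may occur only there in fed cells. After GFP capture, I will blot inputs and eluates for FLAG, GFP and endogenous p62, my check that each bait works.

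4. I will also test wild type against LC3B F52A/L53A. Weaker binding would support LIR-type docking.

5. I will divide recovered FLAG by its input and by recovered bait, then normalize to wild type. A mutant qualifies only if binding falls strongly and reproducibly for every paralog wild type binds, with normal abundance, localization and turnover.

6. Both mutants will go into reporter and rescue assays, to see whether function follows binding.

7. I will confirm DNA binding and deplete several paralogs individually. Losing a relevant one should hurt wild type more than the deletion.

Support for such deletions is thin, so my own panel decides what we sequence. If the alanine mutant passes, I will prefer it. If neither passes, I will revisit the boundaries or seek another site.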